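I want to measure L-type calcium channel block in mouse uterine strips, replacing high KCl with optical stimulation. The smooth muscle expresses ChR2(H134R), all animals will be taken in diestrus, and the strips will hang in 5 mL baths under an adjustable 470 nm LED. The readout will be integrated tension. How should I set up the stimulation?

Variation over the estrous cycle is the usual worry, but your staging covers that.

I would look instead at inferring one pathway's activity from a response that two might produce, since the survivor masks the loss of the other. Immunologists meet this when adjuvants suppress cultured T cells through two mediators: blocking only nitric oxide barely helps, because prostaglandin carries on.

Your second supplier could be the opsin, making you underestimate block. Strongly illuminated aorta keeps nearly all its force without working L-type channels, probably through calcium entry via ChR2, and its cells alkalinize. Uterus may do likewise, so check.

Measure irradiance at the strip, and run 0.01 to 7 mW/mm² with and without 1 µM nifedipine, sampling closely below 0.2. Pick an intensity at which nifedipine removes at least 95% of the response, accepting submaximal force. Verify intracellular pH before going above 0.1 mW/mm².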